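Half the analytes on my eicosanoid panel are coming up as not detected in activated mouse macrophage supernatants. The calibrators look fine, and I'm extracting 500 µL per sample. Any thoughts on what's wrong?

Quite possibly nothing is wrong, because mouse macrophages make only part of a broad panel, and detecting half is common. Which half is missing matters. After LPS you should readily see PGE2, PGD2 and usually TXB2 and 11-HETE, whereas lipoxins, resolvins and many cytochrome P450 products are often below detection.

If products you'd expect are missing, I'd consider these causes in order:

- The stimulus may not suit the pathway or cells. LPS alone gives prostanoids over 6 to 24 hours but very little leukotriene. For 5-LOX products, use 1 to 5 µM A23187 for 15 to 30 minutes in calcium-containing buffer, or zymosan for an hour. In polarised marrow-derived macrophages, brief ionophore can leave minor products undetected, so try sterile-filtered Staphylococcus aureus-conditioned medium (1% v/v, 3 hours) for broader COX and LOX output. Its advantage varies between labs, so check it alongside your current stimulus.
- The sample may be too dilute. Your 500 µL is reasonable, but aim for about a million cells per mL and reconstitute in 50 µL. Pooling 1 to 2 mL helps with borderline peaks, provided background stays low.
- Extraction losses or ion suppression may be hiding them, which solvent calibrators won't reveal. Add deuterated standards before extraction, load at no more than about 15% methanol, and acidify just before loading if your cartridge requires it. Elute with methanol, since less polar solvents recover cysteinyl leukotrienes poorly.
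- The analytes may have degraded. Collect on ice, add cold methanol and store at −80°C. Prostacyclin and TXA2 must be measured as 6-keto-PGF1α and TXB2.

Start with the internal standard peak areas in your existing runs, and ask whether "not detected" means no peak or just below the quantification limit. Strong standards suggest low production, while weak ones suggest a technical problem. To separate those problems, spike medium before and after extraction and compare both with standards in solvent. Loss only in the first means poor recovery, and similar loss in both means suppression.

If recovery is good, ionophore-stimulated resident peritoneal cells make a useful positive control. Should those work, and your stimulus suit your cells, report your missing analytes as below the detection limit, rather than zero, and carry on with the rest.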